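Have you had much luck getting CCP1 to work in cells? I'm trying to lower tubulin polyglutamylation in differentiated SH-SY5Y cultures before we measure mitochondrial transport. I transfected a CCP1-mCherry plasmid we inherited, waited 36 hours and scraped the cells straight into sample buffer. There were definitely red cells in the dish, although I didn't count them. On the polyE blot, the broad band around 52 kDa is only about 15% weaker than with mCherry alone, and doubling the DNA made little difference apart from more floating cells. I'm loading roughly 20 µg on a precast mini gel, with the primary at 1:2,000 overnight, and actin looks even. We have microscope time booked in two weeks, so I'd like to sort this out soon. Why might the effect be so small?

Low transfection efficiency is the likeliest reason. CCP1 does work in cells, but differentiated SH-SY5Y transfect poorly, and if only 15% are red, even complete loss of polyE in those cells would give your result. Go back to the lower DNA dose, since more is just adding toxicity.

This week, fix both sets of cultures, stain for polyE and tubulin, count the red fraction and compare red cells with their neighbours. If polyE is clearly lower in their neurites, you can go ahead, because transport is measured cell by cell. Cotransfect a green mitochondrial marker and image healthy, moderately red cells.

If the red cells retain polyE, suspect the inherited plasmid, since fluorescence doesn't guarantee intact, active CCP1. Send it for whole-plasmid sequencing now and blot for the full-length fusion. You can also test it in HEK293T, where active CCP1 should raise Δ2-tubulin. If it's intact but inactive, move the tag or express mCherry separately. If it's active, 36 hours may be too short in your cultures, so try 72.

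For a culture-wide effect, use lentivirus and allow five to seven days after transduction. Start now if you want that fallback, as the large insert lowers titre. Ideally, include catalytically dead CCP1 in the transport experiment to control for overexpression.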